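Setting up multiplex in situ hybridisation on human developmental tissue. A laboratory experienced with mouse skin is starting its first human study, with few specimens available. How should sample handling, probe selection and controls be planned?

I would use RNAscope Multiplex Fluorescent on paraffin sections, rehearsing on identically processed mouse skin before piloting one human specimen. HCR is cheaper and suits whole mounts, while fixed cryosections are reasonable if already routine.

With consent and approvals in place, arrange cold transport and record age, body site and time to fixation. Fix thin pieces flat in 10% neutral buffered formalin for 16 to 32 hours at room temperature, and snap-freeze a spare piece. Cut 5 µm serial sections onto charged slides, staining every tenth with H&E to locate appendages before spending probes.

Order human-specific probes covering shared isoform regions and avoiding paralogues. Include a landmark such as KRT14, and check targets against human fetal expression data, since mouse markers and timing may not transfer. For example, DKK4 is likely to be undetectable in uncultured human hair placodes, so identify them with EDAR, FGF20 or SHH, and validate any DKK4 probe on a human explant stimulated with WNT3A and RSPO2. Put the weakest target in far red and the most abundant in green, where autofluorescence is worst.

Run POLR2A/PPIB/UBC positive controls and a dapB negative control on every specimen, plus a no-probe slide in the pilot. Start with 15 minutes of retrieval and 30 minutes of Protease Plus, shortening digestion if nuclei look damaged. Only interpret absent signal where positive controls pass.

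Aim for at least three donors per main comparison, and keep spare material in cool, dry blocks, where RNA lasts better than on slides.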